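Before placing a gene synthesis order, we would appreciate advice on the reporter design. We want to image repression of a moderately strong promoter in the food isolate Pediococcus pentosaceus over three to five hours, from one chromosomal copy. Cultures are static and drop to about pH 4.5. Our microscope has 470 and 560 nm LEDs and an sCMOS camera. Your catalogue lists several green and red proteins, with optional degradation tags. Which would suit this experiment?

We suggest codon-optimized mCherry, excited at 560 nm. It tolerates acid well, whereas common GFPs dim as the cytoplasm acidifies, which could mimic repression.

- Order it with and without the host's own ssrA tag, since stable protein fades only by dilution. Change the tag's last three residues to the mild LDD, as native or ASV endings can leave a single copy nearly invisible, and use a strong ribosome binding site. A half-life of two to three hours would suffice. LDD may behave differently in Pediococcus, so check visibility, then decay after blocking translation, and derive ASV by PCR if it is too slow.
- mScarlet-I is brighter but more acid-sensitive, while superfolder GFP suits only cultures buffered near neutrality.
- All need oxygen to mature. Wash samples from static cultures into PBS with chloramphenicol and aerate for about an hour, keeping the timing fixed because degradation continues.

Image away from autofluorescent MRS, alongside a constitutive control with the same tag. If the tagged signal is too weak, use untagged mCherry and calculate production rates from aerated time-lapse imaging.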